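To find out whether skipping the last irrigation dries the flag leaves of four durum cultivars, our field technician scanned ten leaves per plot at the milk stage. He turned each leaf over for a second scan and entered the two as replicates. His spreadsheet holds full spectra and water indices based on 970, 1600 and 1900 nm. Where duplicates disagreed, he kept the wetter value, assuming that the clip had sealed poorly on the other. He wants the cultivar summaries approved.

Restore the discarded values first, because turning a leaf over does not give a replicate. Expect higher near-infrared and lower 1600 nm reflectance from the lower surface, which makes it seem wetter on an index contrasting them. At 1400 and 1900 nm, where water absorbs strongly, the upper surface is the darker one. Keeping the wetter value thus tends to pick different surfaces for different indices. A leaf has just one bulk water content, and the 1600 nm difference more likely arises from tissue structure or dry matter.

Label the scans by surface, rescanning if that information is lost. For each index, fit index ~ surface × irrigation + cultivar, with plot and leaf as random effects. Summarize any surface-sensitive index from a single surface. The 1600 nm index can still separate regimes that way, whereas 970 nm is unpromising on single leaves.

Better still, invert the PROSPECT model for equivalent water thickness and apply the same test. Its apparent freedom from surface bias is not widely verified, so also check some leaves against (fresh mass − dry mass)/area.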